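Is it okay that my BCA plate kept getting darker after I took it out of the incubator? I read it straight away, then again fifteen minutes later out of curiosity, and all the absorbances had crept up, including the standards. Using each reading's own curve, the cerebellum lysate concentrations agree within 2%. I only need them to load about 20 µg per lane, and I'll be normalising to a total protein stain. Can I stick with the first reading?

Yes, stick with the first reading. The BCA reaction has no true endpoint, so colour keeps developing at room temperature in standards and samples alike. What matters is reading them together and using the curve from that same read, as you did.

A 2% difference is only 0.4 µg in a 20 µg load, which is comparable to pipetting error, and your total protein stain will correct for it anyway. As long as the lysates fell within the range of the standards, go ahead and load, remembering to allow for any assay dilution and the volume of sample buffer.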